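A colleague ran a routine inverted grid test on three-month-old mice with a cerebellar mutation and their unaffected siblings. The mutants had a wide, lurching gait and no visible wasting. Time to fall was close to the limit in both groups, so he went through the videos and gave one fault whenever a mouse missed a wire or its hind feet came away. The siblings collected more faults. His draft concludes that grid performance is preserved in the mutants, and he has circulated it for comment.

The conclusion does not follow, because the fault score mixes mistakes with a behaviour that may show skill. Unaffected mice roam the grid and sometimes suspend themselves by the forelimbs alone. Ataxic mice with adequate strength tend to leave their hind feet planted and halt repeatedly, which earns them an excellent score under this scheme. Fall times bunched at the limit cannot establish normal function either.

The videos should be rescored by someone blind to genotype. Remove from the faults every event in which the hind feet come away while the forefeet keep holding, and report these separately as a tentative sign of good function. Retain plain misses and grip losses that lead straight to a fall. Then add the number and total length of halts, using a minimum of roughly 1 s fixed on coded pilot clips, since many last less than 3 s.

This reading has not been widely validated, and the releases are not proven voluntary. Before redrafting, he should test the same mice on a beam and check, by Spearman correlation within each genotype, that releases go with fewer missteps and halts with more.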